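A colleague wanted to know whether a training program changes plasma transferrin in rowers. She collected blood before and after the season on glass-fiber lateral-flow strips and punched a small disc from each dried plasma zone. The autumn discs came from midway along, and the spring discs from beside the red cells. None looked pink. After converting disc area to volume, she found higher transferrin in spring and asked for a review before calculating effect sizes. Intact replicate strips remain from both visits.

An effect size calculated now would credit training with a rise that punch position alone could produce. Protein recovery per area can be almost twice as high within 5 mm of the red cells as farther out. Absence of pink does not exclude this, since the excess involves plasma proteins generally.

She should start again with the intact strips, cutting across each at 5 and 20 mm from the red-cell edge, within the plasma zone, and extracting everything between. Small punches remain unreliable even there, as recovery slips by roughly a quarter along that stretch. Volume is the piece's area times a factor calibrated against matched liquid plasma.

Next, she should plot each protein's relative deviation from its replicate mean. Where a whole strip runs high or low, she should scale its responses by mean replicate total protein divided by its own total. Raw results belong in the report too, because scaling across visits could erase a real change in total protein.

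Support for this window is narrow, so she should first profile fresh strips in 5 mm steps to see where recovery levels off.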